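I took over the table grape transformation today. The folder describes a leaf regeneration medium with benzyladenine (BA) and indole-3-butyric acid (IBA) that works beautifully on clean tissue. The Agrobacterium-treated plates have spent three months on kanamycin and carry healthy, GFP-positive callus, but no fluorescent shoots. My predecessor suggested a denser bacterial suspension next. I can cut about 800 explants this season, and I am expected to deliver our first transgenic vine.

I should spend these leaves comparing shoot media after inoculation and under selection, with a different auxin included. Lasting fluorescence tells me that DNA is getting in, so more bacteria may only add necrosis. The clean tissue cannot tell me which hormones selected cells need, and raising IBA is no substitute for trying indole-3-acetic acid (IAA).

I will use 2.5 mg/L BA with 0.3, 0.4 and 0.5 mg/L IAA, plus 2.0 and 3.0 mg/L BA with 0.4 mg/L IAA. The steps are small because the useful window may be narrow. Support for that center is thin and comes from one cultivar, so I will widen the grid if necessary.

At 2% success, 150 explants give me a 95% chance of at least one shoot. Five treatments leave 50 for the old medium. Each gets at least four plates, split across infection batches.

Every explant stays on its assigned hormones from preculture through shoot formation, with fortnightly transfers. I will choose by independent GFP-positive shoots per inoculated explant and count confirmed plants separately.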